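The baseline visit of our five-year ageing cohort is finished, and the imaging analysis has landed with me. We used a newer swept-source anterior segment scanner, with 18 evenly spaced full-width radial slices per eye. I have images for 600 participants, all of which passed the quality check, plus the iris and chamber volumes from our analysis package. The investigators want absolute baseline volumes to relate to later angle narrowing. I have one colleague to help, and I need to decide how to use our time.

Passing the quality check tells me that the pictures are clear, but I still don't know whether the outlines are right. A newer scanner's light is still attenuated by iris pigment, and the pupil margin still rests against the lens. The package may well be trimming both ends of the iris, and a large cohort would only make that biased mean more precise.

My rough expectation is an iris 7-10% too small and a chamber about 1% too large. Support for those sizes is thin beyond older adults on the CASIA SS-1000, so I need an offset of our own.

1. I will draw a random subset from both narrow and wide angles, since either can be affected. Operated eyes and those with iridotrabecular contact will be traced separately.
2. On every slice, I will take the root out to the ciliary body junction. This deserves most of our time, because it is so often missed and lies farthest from the axis.
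3. I will restore the pupil margin and follow the outer edge of the posterior pigment epithelium.
4. I will bring any recess placed on the ciliary body forward to the true apex, then repair the anterior lens contour.
5. My colleague will review every outline, although some doubt at the root will remain.
6. I will rebuild both volumes using V ≈ (π/18) Σ(A × r) over 36 half-slices, taking A as each traced area and r as its centroid's distance from the scan axis. If an iris loses volume or a chamber shifts by more than a few percent, I will look again.
7. I will subtract automatic from corrected values and apply the mean differences to the untraced eyes, labelling the results as estimates.

Finally, I will repeat downstream calculations across the range of corrections we see. If the conclusions depend on that choice, we need to trace more eyes.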